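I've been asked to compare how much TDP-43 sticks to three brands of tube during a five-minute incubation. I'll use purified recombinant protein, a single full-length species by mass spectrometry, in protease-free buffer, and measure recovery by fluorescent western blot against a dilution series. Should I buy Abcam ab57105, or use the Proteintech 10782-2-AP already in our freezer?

One antibody will be reporting a total, which makes me pause. If a sample holds several forms and the detector favours one, the total reads low, and conversion looks like loss. In cell lysates, this polyclonal can see intact TDP-43 while missing the scarce 35 kDa fragment, for unknown reasons. Labs have had mixed results, so anyone after that fragment should check it against ab57105.

But that trouble requires a second form. My protein is all full-length, and nothing in the buffer will cut it. Samples and standards contain the same molecule, which the polyclonal detects well.

I'll use the freezer stock. I'll load equal volumes from each tube beside the dilution series, keep the bands unsaturated, subtract local background, and read recovery from the standard curve.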